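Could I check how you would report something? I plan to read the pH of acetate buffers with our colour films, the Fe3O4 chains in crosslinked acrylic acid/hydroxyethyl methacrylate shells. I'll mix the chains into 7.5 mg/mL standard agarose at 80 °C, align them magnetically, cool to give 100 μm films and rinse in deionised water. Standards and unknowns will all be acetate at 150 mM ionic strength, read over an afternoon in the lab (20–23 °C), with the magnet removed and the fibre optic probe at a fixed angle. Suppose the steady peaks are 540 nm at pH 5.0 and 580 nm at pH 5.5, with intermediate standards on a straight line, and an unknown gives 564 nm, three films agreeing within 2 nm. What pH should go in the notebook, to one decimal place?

Let me start with the calibration. The peak moves 40 nm over 0.5 pH unit, which is 80 nm per unit, and your intermediate standards justify a straight line. The unknown lies 24 nm above the pH 5.0 standard, so it is 0.30 unit higher. The 2 nm spread among films corresponds to only about 0.025 unit.

The one thing you are letting drift is room temperature, so could three degrees move the peak enough to matter? To change the rounded answer, it would need to shift the unknown by about 4 nm relative to the standards, or more than 1 nm per degree even if they were read at opposite ends of your range.

The agarose won't do that. Once set, standard agarose stays firm until far above room temperature and melts at roughly 85–90 °C. In any case, its job is to hold the chains in alignment, while the shells set the particle spacing. Those shells have no sharp thermal collapse near room temperature of the kind seen with poly(N-isopropylacrylamide). Their swelling here is governed mainly by ionisation, and carboxylic acid pKa values barely change over three degrees, which goes for the acetate buffer too. I would roughly expect any thermal effect to amount to a hundredth or two of a pH unit at most, too little to alter your entry.

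Otherwise, standards and unknown share the same buffer, ionic strength and viewing angle, and you are reading steady peaks well inside the calibrated range. The interpolation therefore holds: 5.0 + 0.5 × (564 − 540)/(580 − 540) = 5.30.

Write pH 5.3 in the notebook.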